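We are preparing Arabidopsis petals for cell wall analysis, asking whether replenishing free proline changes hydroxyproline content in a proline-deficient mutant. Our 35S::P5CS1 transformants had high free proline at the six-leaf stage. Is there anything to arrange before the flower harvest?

Arrange to irrigate with 100 mM NaCl twice weekly from flowering onset until harvest. Your construct may fall silent at flowering, erasing the contrast you need, and mild salt can restore floral proline in lines you would otherwise discard. Raise transformants, parent mutant and wild type with and without treatment. Support is limited and petals may respond differently, so measure free proline in petals and at least three inflorescence samples per group. Interpret the walls only if salted transformants clearly surpass the salted parent and approach unsalted wild type.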